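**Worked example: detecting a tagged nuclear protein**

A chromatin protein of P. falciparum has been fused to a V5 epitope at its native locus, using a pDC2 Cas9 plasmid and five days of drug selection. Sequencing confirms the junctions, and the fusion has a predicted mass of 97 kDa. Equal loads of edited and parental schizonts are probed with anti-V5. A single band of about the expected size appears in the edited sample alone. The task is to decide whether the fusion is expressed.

The antibody here recognises V5, which makes the interpretation straightforward. On anti-HA blots, persistent 3xHA-Cas9 from pDC2 plasmids can produce a 168 kDa band and a presumed 95 kDa fragment, so a similarly sized target requires a Cas9-expressing control. Anti-V5 detects neither species, and the parent is therefore an adequate comparison. Verify even transfer, check the band against the markers, and confirm that the parental lane is clear at the same exposure. The band can then be assigned to the fusion and reported as evidence of expression in schizonts.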